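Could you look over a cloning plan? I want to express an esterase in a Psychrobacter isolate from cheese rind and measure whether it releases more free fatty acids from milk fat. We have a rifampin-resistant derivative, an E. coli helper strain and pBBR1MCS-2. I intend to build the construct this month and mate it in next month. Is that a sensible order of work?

Cloning first is customary with a broad-host-range vector, but it assumes your isolate will maintain the backbone. Anecdotally, pBBR1MCS-2 fails to establish in some Psychrobacter strains. It works in strain D2, and results differ between labs, so spend six days checking yours.

Mate in the empty vector now. If you can easily get pPS-BR, a derivative carrying a native Psychrobacter replicon, run it alongside, but don't build it yet. On LB at 22 °C, grow the recipient for one day, mate for two and select for three on 20 µg/ml kanamycin plus 50 µg/ml rifampin. Include no-donor and no-recipient controls. A vector passes if those stay clear and you recover it from colonies confirmed as Psychrobacter.

Should neither pass, confirm transfer into a permissive host, then examine selection and restriction before changing replicon. If only the shuttle passes, use it with kanamycin throughout the milk-fat assay, since its retention is unknown. If pBBR1MCS-2 passes, clone your esterase into it as planned.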